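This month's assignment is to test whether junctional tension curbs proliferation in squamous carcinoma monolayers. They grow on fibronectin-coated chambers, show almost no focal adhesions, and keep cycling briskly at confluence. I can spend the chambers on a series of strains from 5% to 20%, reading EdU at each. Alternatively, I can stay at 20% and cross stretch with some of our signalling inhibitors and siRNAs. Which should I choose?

Contact inhibition leaving no room for a decrease isn't a concern, given how well these cells cycle when crowded. The difficulty is that one dial controls two inputs. Turning it up strengthens both, and if they work against each other, even a full dose curve may be flat.

Strain reaches my junctions by way of the fibronectin contacts, where it can activate focal adhesion kinase (FAK) without conspicuous adhesions. FAK promotes proliferation and probably hides the junctions' restraint. The strain series could give me a persuasive but false negative.

I'll take the second option, since blocking FAK is what could uncover the junctional response. I need static and stretched chambers for vehicle, PF-573228, drug plus control siRNA, and drug plus α-catenin siRNA. I'll try 10 µM first, adding it two hours early and maintaining it for all eight hours of stretch. Not every lab finds this masking, so basal phospho-Tyr925 staining must tell me whether FAK responds here and whether the dose stops it. I'll attribute a drop in EdU to junctions only if α-catenin depletion removes it under that same inhibition.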